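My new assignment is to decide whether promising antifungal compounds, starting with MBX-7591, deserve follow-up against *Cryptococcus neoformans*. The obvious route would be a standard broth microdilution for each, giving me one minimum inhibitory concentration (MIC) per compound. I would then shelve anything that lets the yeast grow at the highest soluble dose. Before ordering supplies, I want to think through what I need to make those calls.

The call that could cost us most is a negative, because nobody revisits a shelved compound. Standard plates sit in air, and that is where MBX-7591 has little effect on *C. neoformans* in broth. Under 5% CO2, closer to conditions in the body, it inhibits the yeast at about 2 µg/mL. Experience with *Aspergillus fumigatus* wouldn't warn me, since the compound works equally well on that mold in both gases. CO2 also makes this yeast more susceptible to triazoles, so I'll give every promising candidate the same two chances.

My main need, then, is space in a CO2 incubator and twice as many plates.

First, I'll lay out each twofold series on two plates, staying below the solubility limit. The medium will be RPMI 1640 with 165 mM MOPS, pH 7, without fatty acid supplements, as oleic acid would counteract MBX-7591. Both plates need wells without drug and wells with medium alone.

Next, I'll inoculate them from one suspension, aiming for 1,000 cells/mL in a final 200 µL. I'll cover them with gas-permeable membranes, then put one in air and its twin in 5% CO2 for 72 hours at 35°C.

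At reading time, I'll look at the controls before anything else. If the untreated yeast is struggling or the pH has wandered, I'll rerun with another isolate or pH-matched medium. Otherwise, each MIC is the lowest concentration with no visible growth, compared with controls from that same incubator.

I'll believe a CO2 effect when the MIC repeatedly falls at least fourfold. Where the values lie within twofold, later work on that compound and isolate can stay in air. Any comparison with clinical cutoffs or quality-control ranges must use standard air conditions, because that is how they are defined.

I'll report both numbers, as the evidence doesn't yet favor either as a guide to patient outcome. A compound with useful potency on either plate goes forward, and one that fails on both goes on the shelf.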